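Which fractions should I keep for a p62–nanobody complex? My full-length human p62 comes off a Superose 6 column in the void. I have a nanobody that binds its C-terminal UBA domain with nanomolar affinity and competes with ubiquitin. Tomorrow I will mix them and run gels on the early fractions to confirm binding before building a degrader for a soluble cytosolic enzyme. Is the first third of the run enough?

Best answer: Collect everything through the free-nanobody peak. A UBA nanobody can break up p62 oligomers despite an intact PB1 domain, so the complex may elute much later, outweighing the added 13 kDa. Run p62 K7A/D69A as an assembly-defective marker, titrate nanobody to excess, and look at and just before the mutant's position. Check that p62 leaving the void reappears there at full length. This behavior is known from one nanobody, so test yours. If it disrupts assembly, your degrader may work only on densely clustered cargo. For a soluble enzyme, seek a binder that preserves oligomers.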